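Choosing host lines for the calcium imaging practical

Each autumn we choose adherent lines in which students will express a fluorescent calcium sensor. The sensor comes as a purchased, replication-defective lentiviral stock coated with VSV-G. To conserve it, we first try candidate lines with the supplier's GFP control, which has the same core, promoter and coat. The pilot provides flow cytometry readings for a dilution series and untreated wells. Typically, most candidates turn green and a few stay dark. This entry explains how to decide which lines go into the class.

Drop the lines that repeatedly fail the pilot and choose among the rest. Excluding VSV-G-negative lines is a mistake when screening other glycoproteins, because cells blocked at VSV-G entry may still be infected through a different envelope. Our sensor uses the same coat, core and promoter as the control. Whichever of these fails in the pilot can be expected to fail in class as well.

1. Confirm that a known susceptible line turned green in the same run. This shows that the aliquot was active, so dark wells tell you something about the candidate cells.
2. Check that cultures were healthy and seeded in equal numbers. Repeat any that were overgrown or dying, since poor handling can make a suitable line look unsuitable.
3. Use readings taken at about 72 hours, and set the gate from each line's untreated wells. Expression takes time to develop, and autofluorescence differs between lines.
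4. Pick an unsaturated dilution and convert its positive fraction p to m = −ln(1 − p). Then find T = (m − m_background)/v, where v is the volume of stock. This corrects for multiple hits and puts different dilutions on one scale.
5. Retest dark lines once at the highest dose the class could afford, and exclude those still at background. There is no need to locate the obstacle, because a block at entry and a block afterwards both prevent delivery of our sensor.
6. Rank the remaining lines by T and favour those that attach well to imaging dishes. Higher values mean that less stock should be needed per student.
7. Try the sensor on the selected lines before term. GFP predicts delivery, but it cannot show whether the cells give a useful calcium response.

Record excluded lines as "no detectable expression with this vector", which is what the pilot establishes.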